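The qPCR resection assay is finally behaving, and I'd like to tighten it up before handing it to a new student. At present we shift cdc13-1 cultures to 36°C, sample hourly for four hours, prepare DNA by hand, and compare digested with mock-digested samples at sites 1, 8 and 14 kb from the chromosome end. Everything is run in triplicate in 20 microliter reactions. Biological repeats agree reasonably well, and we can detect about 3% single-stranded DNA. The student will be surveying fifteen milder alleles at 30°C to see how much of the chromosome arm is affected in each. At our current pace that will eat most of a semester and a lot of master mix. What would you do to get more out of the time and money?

I'd pair the qPCR with a mutation reporter. Even with normal growth, a mild allele can expose 70 kb or so in a minority of cells, which your 3% limit may miss. Single-stranded DNA is hypermutable, so screen all fifteen and wild type by fluctuation test at native CAN1, 33 kb in (twelve cultures each, grown at 30°C, selected at 23°C). For positives, move CAN1 to about 50, 70 and 100 kb to estimate each allele's reach in survivors.

For the qPCR, run one time course with two mild alleles, wild type and cdc13-1, adding unique sites near 0.5, 3 and 5 kb.

Then screen all fifteen at zero and the best late time, using the nearest site, and run inner sites only for positives. Freeze pellets from the other times. Validated 10 microliter duplicates cut master mix by two thirds, but keep three biological repeats and cdc13-1 in each batch.

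If the pilot signals are marginal, try longer incubation or a nocodazole arrest, since cycling cells dilute the signal. Native in-gel hybridization is better for resection confined to the telomeric repeats.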